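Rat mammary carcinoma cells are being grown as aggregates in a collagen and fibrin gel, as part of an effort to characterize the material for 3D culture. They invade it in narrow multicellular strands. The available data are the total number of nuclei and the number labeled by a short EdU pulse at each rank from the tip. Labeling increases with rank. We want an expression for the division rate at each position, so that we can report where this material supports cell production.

Suppose first that cells never change rank. At steady state, if cells pass through the cycle at a local rate J, the fraction in a phase of duration T is approximately JT. Hence G2/S ≈ T(G2)/T(S). Since J cancels, uniform durations give a flat ratio. Likewise, M/Ki-67 is flat regardless of how many cells are quiescent.

Now allow movement. With x denoting distance from the tip, each phase fraction follows

∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit,

where D describes random exchange and V directed motion. G2 cells tend to move tipward, making their V negative. Division is then displaced ahead of replication by roughly |V| × T(G2). If that shift is large enough for the given S gradient, leaders divide most while labeling least. EdU alone therefore cannot give the rate. Nor can two-color FUCCI, in whose S + G2 sum opposing slopes cancel.

The procedure follows from these relations.

1. Measure the terms individually by rank: S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 without phospho-histone H3, and cycling cells by Ki-67.

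2. Examine both ratios for a tipward rise, which suggests drift. Estimate the division rate as the raw mitotic fraction divided by T(M).

3. Because displacement accumulates with age, apply EdU for 15 to 120 minutes and fix without delay. The youngest, labeled G2 cells should resemble S in position, subject to late S contamination. Older, unlabeled ones should lie ahead.

4. Because T(M) might vary, count live divisions per cell-hour by position. Average signed, tip-relative velocities over roughly a hundred tracks aligned backward from division. Random motion cancels, leaving any G2 drift.

5. Insert the tracked D and V into the equation, with transition rates of 1/T and two cells per mitosis. Fit position-dependent cycle entry to S, and compare calculated with counted mitoses.

The G2 bias is an empirical premise with mixed support across laboratories. Use step 4 to check it in this gel.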